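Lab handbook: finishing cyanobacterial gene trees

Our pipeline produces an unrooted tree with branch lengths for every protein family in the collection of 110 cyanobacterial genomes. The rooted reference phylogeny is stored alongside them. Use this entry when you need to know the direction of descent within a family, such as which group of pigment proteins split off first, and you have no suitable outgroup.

1. Run minimal ancestor deviation (MAD) first, because it tolerates transfers and tree errors. It finds the root minimizing the root mean square of 2d(a,i)/d(i,j) − 1 across all tip pairs. Here d measures path length, and a is the ancestor of tips i and j.
2. Reconcile the result with the reference and divide transfers by tips. This rough figure decides the method.
3. Above about 0.05, keep MAD. Allow 0.1 if the tree is nearly error-free. Abundant transfer drags parsimony roots tipward, even after tuning.
4. Otherwise, reroot by parsimony with loss 1, duplication 2 and transfer 5. The usual transfer cost of 3 gives poorer roots, and lowering it hurts even where transfer is common. Values above 5 are untested.
5. Calculate smaller root clade size over larger for broadly distributed families. Values far below the reference's suggest misplaced roots, provided transfers seldom span its deepest split.
6. Note any strongly accelerated lineages, because unequal rates can mislead MAD. A reconciliation cost slightly above the minimum is no cause for concern.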